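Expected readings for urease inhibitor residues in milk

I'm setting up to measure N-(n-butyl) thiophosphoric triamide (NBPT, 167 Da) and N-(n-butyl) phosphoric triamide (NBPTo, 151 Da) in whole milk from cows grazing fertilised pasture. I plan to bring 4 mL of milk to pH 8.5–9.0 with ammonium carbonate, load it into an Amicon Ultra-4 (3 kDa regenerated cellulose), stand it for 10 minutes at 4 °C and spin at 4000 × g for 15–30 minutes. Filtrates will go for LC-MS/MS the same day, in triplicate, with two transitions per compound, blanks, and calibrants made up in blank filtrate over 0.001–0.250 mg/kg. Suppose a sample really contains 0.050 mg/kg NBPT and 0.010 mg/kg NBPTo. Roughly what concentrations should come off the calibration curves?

Let's start with what we load. Four millilitres holds about 200 ng of NBPT and 40 ng of NBPTo, roughly 0.3 and 0.07 μM. Both are around a twentieth of the membrane cutoff, so free molecules travel with the water. Cold whole milk will foul the membrane and may yield only a few hundred microlitres, but that is enough to inject, and we are measuring concentration, so we don't need it all through.

Could the milk or membrane hold them back? Calibrants made in filtrate wouldn't correct for that. We have about 0.16 g of fat against 3.5 g of water, so halving the reading would take a fat-to-water partition coefficient above 20. For these small, polar compounds, a rough value of a few at most means losses of about 10% or less. Neither has the greasy bulk or charge that favours strong protein binding, and a few square centimetres of hydrophilic regenerated cellulose should adsorb little. Meanwhile, removing fat and protein concentrates freely dissolved material by roughly 5–10% relative to whole milk, so we have small effects pulling in opposite directions.

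Next we set breakdown against handling time. These triamides hydrolyse readily in acid, but in cold, mildly alkaline solution we expect lifetimes of days or longer, against less than an hour of preparation and a same-day run. Milk's buffering will consume some ammonium carbonate, but we are adjusting to a target pH, so that protection is in place.

We should therefore read about 0.050 mg/kg NBPT and 0.010 mg/kg NBPTo, with a rough allowance of 20% either way, or 0.040–0.060 and 0.008–0.012 mg/kg, after accounting for any volume added during pH adjustment. Both sit comfortably within the curves, at fifty and ten times the lowest calibrant.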